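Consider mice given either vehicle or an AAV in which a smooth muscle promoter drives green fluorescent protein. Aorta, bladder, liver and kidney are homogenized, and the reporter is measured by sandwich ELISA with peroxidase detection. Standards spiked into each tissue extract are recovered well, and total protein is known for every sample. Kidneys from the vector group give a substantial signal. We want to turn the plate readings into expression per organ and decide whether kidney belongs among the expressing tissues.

Converting absorbance through the standard curve, correcting for dilution and dividing by protein gives a value Y. In a treated organ, Y = R + B + error, where R is reporter and B is that organ's background. Vehicle animals have R = 0, so their mean estimates B. It follows that

R ≈ mean(treated) − mean(vehicle).

Variances of independent means add, so the confidence interval is this difference ± t × √(s₁²/n₁ + s₂²/n₂), using each group's standard deviation s and animal count n.

A large, variable B can therefore mimic expression in raw readings and obscure it after subtraction. That happens in placental alkaline phosphatase assays of mouse kidney, where endogenous activity can survive heating and L-homoarginine and cleave the reporter's substrate. Here, antibodies capture green fluorescent protein and peroxidase generates the color. Renal phosphatase adds nothing to B.

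Apply the ordinary calculation to all four organs, and count kidney as expressing if its interval lies above zero. Check silent organs for vector genomes before inferring restriction, and confine the conclusion to the tested capsid, route and dose.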